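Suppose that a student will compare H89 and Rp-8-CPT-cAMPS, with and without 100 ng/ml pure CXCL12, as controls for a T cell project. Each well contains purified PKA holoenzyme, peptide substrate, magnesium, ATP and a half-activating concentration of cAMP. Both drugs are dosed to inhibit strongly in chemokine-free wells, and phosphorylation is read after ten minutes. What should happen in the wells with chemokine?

Pairing a competitive antagonist with a strong stimulus can produce a false negative, provided that the stimulus increases the competing molecule. In CEM T cells, CXCL12 raises cAMP despite Gi coupling, partly through calcium. This probably explains why the Rp compound fails there at 100 ng/ml yet works at 25 ng/ml, so in cells one lowers the dose before doubting H89.

These wells, however, contain neither receptor nor adenylyl cyclase. The chemokine has no means of making cAMP, and the antagonist faces the same pipetted amount throughout. Expect both drugs to inhibit about as strongly with CXCL12 as without it. The student should keep the single chemokine dose and compare each drug with its vehicle wells in the usual way.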